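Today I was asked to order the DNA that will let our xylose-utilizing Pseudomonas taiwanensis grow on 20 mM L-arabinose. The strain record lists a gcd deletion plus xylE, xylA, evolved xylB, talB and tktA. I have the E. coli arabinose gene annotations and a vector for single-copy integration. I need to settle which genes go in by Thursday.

The usual design includes araE as insurance, but here that transporter can hinder arabinose growth, even in single copy behind its own promoter. Existing uptake should suffice, so I'll order just araCBAD with its native divergent promoters. Because other groups' experience is mixed, I'll check independent clones on arabinose for up to a week, recording lag and rate separately. Glucose alone would hide trouble. If takeoff is late and erratic, I'll retest and sequence isolates to look for a harmful or overactive part before considering extra transport or stronger promoters.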